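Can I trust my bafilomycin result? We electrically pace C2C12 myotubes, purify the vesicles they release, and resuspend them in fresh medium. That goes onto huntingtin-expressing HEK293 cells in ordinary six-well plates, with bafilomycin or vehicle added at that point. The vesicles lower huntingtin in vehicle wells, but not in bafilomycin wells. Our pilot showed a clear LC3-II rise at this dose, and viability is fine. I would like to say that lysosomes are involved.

Your current goes through the myotubes, while your bafilomycin goes onto a separate culture in fresh medium. Neither the drug nor the cells it must inhibit are ever stimulated.

That matters because directly stimulating bafilomycin-treated cells can largely remove their LC3-II buildup. The evidence for this is thin, but in that design you would need to verify the block in stimulated dishes, collected as the pulses finish. Transferring purified vesicles creates no such exposure, so you have no reason to add electrode controls to the recipient plates.

Go ahead with the usual analysis. Compare recipients with and without vesicles, each with vehicle or bafilomycin, at the same collection time. Normalize huntingtin and LC3-II to a loading control, confirm the routine LC3-II increase in drug wells, and test across independent experiments whether bafilomycin shrinks the vesicle effect.

If the rescue you describe is reproducible, it supports lysosome-dependent clearance. To claim macroautophagy specifically, add something like ATG7 depletion, since bafilomycin also affects other routes of lysosomal degradation.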